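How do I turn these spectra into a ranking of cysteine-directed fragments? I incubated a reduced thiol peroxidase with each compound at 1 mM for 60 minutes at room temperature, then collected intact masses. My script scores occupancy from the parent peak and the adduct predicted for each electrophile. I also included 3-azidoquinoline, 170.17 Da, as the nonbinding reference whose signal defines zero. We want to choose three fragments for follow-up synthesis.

Define zero with vehicle alone before ranking anything. Your reference may itself react, since millimolar heteroaryl azide can modify a very reactive cysteine within an hour without copper or alkyne. Any resulting loss of parent would distort your baseline. Reprocess that well for a sulfenamide at 170.17 − 28.01 = +142.16 Da and sulfur loss at −32.06 Da, extending the window below the parent. Count both as altered protein. Evidence comes from a single protein and azidocoumarin pair, so check that blocking the thiol prevents these peaks, then rescore the fragments against vehicle.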